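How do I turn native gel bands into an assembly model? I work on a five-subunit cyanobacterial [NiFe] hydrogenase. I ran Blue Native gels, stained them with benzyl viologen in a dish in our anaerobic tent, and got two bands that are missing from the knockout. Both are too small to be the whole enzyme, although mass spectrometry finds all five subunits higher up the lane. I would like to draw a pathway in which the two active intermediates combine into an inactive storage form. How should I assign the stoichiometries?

Before you assign anything, find out whether that upper region is really inactive. Tents usually hold only a few percent H2, giving about thirty times less dissolved substrate than pure hydrogen. Complexes are affected unequally, so a major active form can look dead, and your pathway would inherit that error.

Run duplicate gels, cold and anoxic. Seal one inside the tent in a gas-tight container of anoxic buffer with 1 mM benzyl viologen. Flush it with 100% H2 at a properly vented station, keep it under that gas, and photograph it without opening until bands stop appearing. Stain the other your old way, matching load, dye and time. The evidence comes from only one enzyme, so this is your check.

Build the model from the pure-hydrogen gel. Send every band missing from the knockout for mass spectrometry, then match apparent masses to sums of subunit masses, allowing repeats. Keep the assignments tentative, because complexes can migrate together and small subunits can be missed. Your intermediates could also be fragments produced during electrophoresis.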